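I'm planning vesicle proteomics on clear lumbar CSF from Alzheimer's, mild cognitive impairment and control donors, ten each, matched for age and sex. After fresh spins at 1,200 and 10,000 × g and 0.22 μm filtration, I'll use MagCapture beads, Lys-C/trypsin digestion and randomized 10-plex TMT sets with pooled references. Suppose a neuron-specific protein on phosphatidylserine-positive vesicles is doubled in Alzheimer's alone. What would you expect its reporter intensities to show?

Let's follow the protein from the neuron into lumbar CSF. The first thing that could join it is blood from the puncture, since clear fluid can still contain a trace. Blood cannot supply a neuron-specific protein in meaningful amounts, so it would have to compete for beads or distort normalisation. To create or erase a twofold difference, that effect would need to be large and tied to diagnosis. With clear samples spun fresh, before cells can lyse, we would expect a little scatter at most. Haemoglobin and apolipoprotein B in the data can flag exceptions.

The spins and filter then remove cells, debris and larger vesicles. We lose some target, but similar fractional losses across groups preserve the ratio. MagCapture's Tim4 binds phosphatidylserine in the presence of calcium, so it collects the population we specified, leaving most soluble protein behind. Digestion converts our protein to peptides, with no obvious reason for its efficiency to depend on diagnosis.

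At the mass spectrometer, those peptides can be isolated together with unrelated ones, whose reporters pull the ratio towards one. If roughly 30% of the control signal came from unchanged background, a true doubling would read as 1.7-fold. Erasing the difference would require background to overwhelm the target, which is unlikely for well-identified peptides with good isolation purity. The pooled references then link the sets, while randomization keeps set effects from following diagnosis.

Provided the protein is abundant enough to be quantified across sets, we should see higher reference-normalised reporter intensities in the Alzheimer's channels, with mild cognitive impairment and controls similar to each other. A rough expectation is 1.5- to 1.9-fold with MS2 quantification, and closer to twofold with MS3. Individual donors may overlap, but the group increase should be visible.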